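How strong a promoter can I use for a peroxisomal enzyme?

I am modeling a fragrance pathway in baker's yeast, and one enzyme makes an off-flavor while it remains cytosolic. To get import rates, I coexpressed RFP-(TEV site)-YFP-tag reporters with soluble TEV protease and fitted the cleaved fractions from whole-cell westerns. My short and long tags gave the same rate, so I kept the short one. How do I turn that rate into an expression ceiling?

Best answer: Remeasure import before choosing a promoter, because you may have discarded a much better tag. Your fit assumes imported reporter is safe from TEV. The protease probably accompanies its folded substrate into peroxisomes and cleaves there, which makes rates look too low and too similar.

Microscopy recovers the order of events, since early cuts leave red cytosol and late cuts leave red peroxisomes. With reporter expression matched, try zero protease and a roughly hundredfold series. Confirm punctate YFP throughout and punctate RFP at zero. Choose a shared level with both red pools measurable, segment confocal images on YFP, and obtain B as peroxisomal over cytosolic mean RFP after background subtraction. The fraction that beat the protease is f = Bv/(Bv + 1 − v), with peroxisomal volume fraction v near 0.0085.

Take the tag with higher f. That value is too approximate to set a ceiling alone, so put the tag on your enzyme and measure off-flavor across several promoters against matched *pex5Δ* strains. Use the strongest promoter that keeps it acceptable.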